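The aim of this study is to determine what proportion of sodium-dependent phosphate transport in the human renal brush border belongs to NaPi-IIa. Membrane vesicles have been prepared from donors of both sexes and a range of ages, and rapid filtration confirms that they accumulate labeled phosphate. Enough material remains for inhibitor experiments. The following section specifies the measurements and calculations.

Most investigators would add LC-1, published as a human NaPi-IIa inhibitor, and assign the lost uptake to that protein. However, LC-1 inhibits the whole SLC34 family, including NaPi-IIb and NaPi-IIc. In human vesicles, that shortcut overstates NaPi-IIa by about 20–40 percentage points. A mouse pilot would give no warning, since mouse kidney relies very little on the other two. We will therefore define NaPi-IIa with the selective inhibitor BAY-767 and use LC-1 to divide what is left.

1. Titrate each compound in the vesicles from 1 nM to 100 µM and look for a plateau. Expect the strongest block at 100 µM in the uptake solution, which is also the solubility limit.
2. Divide every preparation into vehicle, BAY-767 and LC-1 arms, all containing 1% DMSO.
3. Assay each arm in triplicate in both NaCl and KCl for ten seconds at 25°C and pH 7.4, confirming that uptake is still linear.
4. Subtract KCl from NaCl uptake within each arm to obtain V for vehicle, S for BAY-767 and P for LC-1.
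5. Compute NaPi-IIa as 100 × (V − S)/V, NaPi-IIb/c as 100 × (S − P)/V, and non-SLC34 transport as 100 × P/V.
6. Verify that V ≥ S ≥ P within error and that both compounds spare sodium-independent phosphate uptake and sodium-dependent leucine uptake.
7. Summarize the individual donors' percentages separately by age group and sex.

We will report any titration that fails to saturate. Partial block by BAY-767 shifts apparent activity from IIa to IIb/c, while cross-inhibition shifts it the other way. Partial block by LC-1 enlarges the non-SLC34 share.

Our conclusions will concern vesicles only and will rest on selectivity established in expression systems. The design neither distinguishes IIb from IIc nor identifies the remainder as PiT-1 or PiT-2.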